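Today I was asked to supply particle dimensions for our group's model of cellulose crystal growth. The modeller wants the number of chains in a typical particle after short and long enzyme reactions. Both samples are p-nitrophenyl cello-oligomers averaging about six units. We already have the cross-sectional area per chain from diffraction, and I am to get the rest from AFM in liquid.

With upright chains in a single layer, the count is footprint divided by area per chain. Everything therefore hangs on the outline: doubling the apparent diameter quadruples my answer.

That means using mica. Graphite sounds attractive for an aromatic end group, but gives this material round, soft, badly tracked shapes at a deceptively reasonable height.

For both time points, I'll dry 60 µL of a 4 mg/mL suspension in water onto 1 cm² of fresh, untreated mica, allowing 16 hours in room air. Next come a deionised water rinse, gentle carbon dioxide to clear droplets, and a hydrophobic border. When that has set, I'll add 220 µL of 50 mM sodium acetate, pH 5.0, and tap at low force (0.25 N/m, 5 nm tip).

I'll count only solitary sheets near 4 nm thick with edges that hold on retrace and rescanning. Those at 8–10 nm may be doubled.

Little is known about whether mica selects or reshapes assemblies, so I'll tell the modeller these counts describe adsorbed, dried and rehydrated sheets.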